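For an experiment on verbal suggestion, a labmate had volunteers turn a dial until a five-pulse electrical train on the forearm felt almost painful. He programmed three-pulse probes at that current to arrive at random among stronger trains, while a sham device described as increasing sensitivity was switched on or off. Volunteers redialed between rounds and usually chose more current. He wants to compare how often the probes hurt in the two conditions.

Pilot the probes within the full random sequence, and weaken them until roughly half hurt across conditions. Self-dialed stimulation can become so much more painful under computer delivery that neither "almost painful" nor three pulses leaves enough margin. Redialing repeats the bias. The growing currents look like habituation, but pain may be growing too, so plot ratings alongside them.

If too many probes hurt, try a lower dial target or two pulses. These remedies are unproven, so he should check them on his own setup, making sure the stronger trains remain painful.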